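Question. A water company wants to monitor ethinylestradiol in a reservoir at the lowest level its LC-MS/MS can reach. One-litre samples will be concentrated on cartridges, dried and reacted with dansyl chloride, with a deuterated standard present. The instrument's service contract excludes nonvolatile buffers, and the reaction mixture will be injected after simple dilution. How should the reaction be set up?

Model answer. The restriction removes a proven ingredient from a method that needs all its signal. Whatever replaces it must be judged in that particular reaction, because even a celebrated catalyst can give less product, and isotope ratios disguise the difference.

For estradiol, replacing carbonate with DMAP sacrifices roughly 30% of the dansyl derivative. Ethinylestradiol has the same phenolic ring, so a comparable loss, and missed low-level contamination, is plausible but unproven.

Start instead with quinuclidine, which sulfonylates estradiol as effectively as carbonate does. Use the free base in acetonitrile, enough to absorb the HCl, at 60 °C for 15 minutes. Then test the extrapolation: react equal ethinylestradiol spikes with quinuclidine, DMAP and carbonate, desalt them all alike, and compare uncorrected product areas. Adopt quinuclidine if it comes close to the carbonate value.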